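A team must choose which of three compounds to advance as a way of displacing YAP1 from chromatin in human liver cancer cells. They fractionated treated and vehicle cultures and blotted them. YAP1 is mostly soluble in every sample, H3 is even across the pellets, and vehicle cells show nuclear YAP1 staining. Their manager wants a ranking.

**Why not rank by pellet intensity, as usual?** YAP1 may have washed out, hiding differences despite even H3. Ordinary fractionation suits localization when imaging agrees, but here it disagrees.

**What should precede ranking?** Crosslink intact cells with 1 mM DSP, a cleavable reagent, for 30 minutes to hold YAP1 on chromatin. Quench with Tris, strip background with 6 M guanidine, rinse the pellet, reduce with DTT and blot.

**What makes the ranking credible?** Labs get mixed results for unknown reasons, so check uncrosslinked controls, actin depletion and matched immunofluorescence.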